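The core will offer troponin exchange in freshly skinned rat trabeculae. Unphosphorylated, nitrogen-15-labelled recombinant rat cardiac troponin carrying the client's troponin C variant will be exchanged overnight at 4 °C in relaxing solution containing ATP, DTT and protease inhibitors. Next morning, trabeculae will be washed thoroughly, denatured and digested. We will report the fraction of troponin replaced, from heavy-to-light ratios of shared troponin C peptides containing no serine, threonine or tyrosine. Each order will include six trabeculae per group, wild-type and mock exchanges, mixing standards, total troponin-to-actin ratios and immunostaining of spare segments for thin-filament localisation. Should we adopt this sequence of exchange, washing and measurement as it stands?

The heavy-to-light ratio measures replacement if recombinant and native troponin C yield the reporter peptides equally and the heavy protein remaining after washing occupies native sites.

The two proteins differ in more than their nitrogen. Native troponin arrives partly phosphorylated, and kinases retained in freshly skinned tissue could modify either pool during a night in ATP. That could matter for force measurements, but peptides without serine, threonine or tyrosine will not lose signal to those kinases. Shared sequences likewise exclude the variant residue, and denaturation largely removes differences in folding before digestion. Incomplete labelling or unequal peptide recovery would show up in the mixing standards.

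Exchanged trabeculae have also been exposed to excess protein, which could lodge in the lattice and raise the heavy signal without displacing anything. Thorough washing removes the free pool, while substantial additional binding would raise troponin-to-actin above the mock value, with immunostaining showing whether it lay off the thin filaments. Conversely, loss of native troponin without replacement would shrink the light signal, but would also lower troponin-to-actin. Cold and inhibitors limit proteolysis, and the mock shares the same incubation.

Troponin C might also swap independently of its partners, overstating replacement of the whole complex. However, it is supplied already assembled, and the magnesium in an ordinary relaxing solution keeps its C-terminal domain anchored to troponin I. Efficient extraction of that subunit alone normally requires stripping divalent cations at low ionic strength. A variant that simply incorporates less well would give a real difference, which the wild-type comparison with six trabeculae per group is suited to reveal.

The plausible routes to a misleading replacement fraction are therefore either suppressed by the design or visible in its controls. The core should adopt the sequence as it stands.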